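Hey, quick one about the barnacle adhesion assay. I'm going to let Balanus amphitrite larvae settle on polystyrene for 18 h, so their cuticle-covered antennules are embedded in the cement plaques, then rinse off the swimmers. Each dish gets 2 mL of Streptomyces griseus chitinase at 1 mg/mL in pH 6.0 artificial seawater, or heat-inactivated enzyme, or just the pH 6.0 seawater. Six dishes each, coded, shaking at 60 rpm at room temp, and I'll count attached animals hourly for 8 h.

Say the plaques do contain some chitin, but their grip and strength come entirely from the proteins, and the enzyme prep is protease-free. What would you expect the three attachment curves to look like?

If the proteins supply all the grip and there's no protease, digesting plaque chitin shouldn't loosen anything. So I need to ask whether an animal could come off some other way.

The obvious candidate is the antennule, since its cuticle contains chitin and it links the larva to the plaque. Cutting it would look like adhesive failure in a simple count. But that chitin lies beneath a chitin-free epicuticle and is packed in protein, and the embedded tips have cement around them too. During moulting, arthropods digest cuticle from the inside, using proteases alongside chitinases. Here, chitinase alone would have to get in from outside and weaken both antennules enough to break under gentle swirling, within 8 h at room temperature. Even at 1 mg/mL, I'd expect at most local attack at thin joints or damaged spots, which is unlikely to release many animals.

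I also wonder about eight hours at pH 6.0, which could stress the larvae and etch any newly calcifying shell in those that have metamorphosed. All three groups share that exposure, though, and cured cement doesn't need a healthy animal to keep holding. It might cause a little background loss, but shouldn't separate the treatments.

So I'd expect three high, nearly flat, overlapping curves, perhaps with a small early dip as poorly attached animals come off, and no substantial extra loss with active chitinase. That would be compatible with chitin being present but bearing no load. If the active enzyme does pull its curve down, I'd look at the vacated sites before crediting the adhesive. Plaques still stuck down with antennule stumps in them would point to cuticle failure, whereas lifted or disintegrated plaques would challenge your assumptions about the cement or the enzyme's purity.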